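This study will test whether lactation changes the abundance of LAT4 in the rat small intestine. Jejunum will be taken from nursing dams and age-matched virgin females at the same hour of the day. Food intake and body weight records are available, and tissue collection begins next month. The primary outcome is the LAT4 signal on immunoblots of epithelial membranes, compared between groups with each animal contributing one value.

An intestinal immunoblot measures only the protein that survives collection. Mucosal scraping probably exposes ruptured cells to luminal enzymes, and LAT4 can be badly degraded despite prompt freezing. Because such loss could obscure or mimic an effect of lactation, all measurements will use washed, isolated villi.

**Preparation.** Tissue will remain at 0–4°C with protease and phosphatase inhibitors. Opened segments will be wiped gently, cut into 1–2 cm lengths, and washed vigorously three times in PBS lacking calcium and magnesium. After 30 minutes of rotation with 2 mM EDTA, villi will be shaken into fresh PBS, pelleted, rinsed and sonicated. Lysates will be cleared (2,000 × g, 15 minutes) before membranes are sedimented (100,000 × g, one hour).

**Validation.** Support for this choice is qualitative and comes from mice. A rat pilot must therefore show a clear full-length band with little fragmentation before study animals are used.

**Analysis.** We will load 15 µg per lane and report the group difference in LAT4/actin with its confidence interval. Conclusions will apply to villus epithelium only.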